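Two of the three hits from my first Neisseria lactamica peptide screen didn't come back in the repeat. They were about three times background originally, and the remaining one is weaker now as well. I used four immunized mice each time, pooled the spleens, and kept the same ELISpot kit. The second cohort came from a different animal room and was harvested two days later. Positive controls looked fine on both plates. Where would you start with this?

I'd start with the raw well counts, because the likeliest explanation is that the two lost hits were noise. Three times a low background can be just a few spots, and the best results in any screen tend to shrink on repeat. The survivor is your best candidate, though I wouldn't discard the others yet.

1. Check for chance hits. Be suspicious if one replicate drove the result or it was fewer than about ten spots above background. In future, require both that margin and your fold cutoff.
2. Consider weaker priming in the second cohort, since all three fell together. One poor responder dilutes a pool, and a different room can mean different microbiota. Mitogen controls only show that the cells and kit work, whereas killed N. lactamica tests whether immunization took. Two days matters mainly if you harvest near the peak, about a week after dosing.
3. Check the peptides if they were stored dilute or repeatedly thawed, particularly any containing cysteine or methionine. Fresh, single-use aliquots remove that doubt.

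To separate these, retest just the three peptides in five or six immunized mice and two or three sham-immunized controls, using the original room and harvest day. Keep the spleens separate. Plate 400,000 cells per well in triplicate with 1 and 10 µg/mL peptide, alongside killed bacteria and six DMSO-matched negative wells. The sham mice matter because Neisseria endotoxin can produce spots without any recall response.

If bacterial recall is strong and a fresh peptide stays flat, set that peptide aside. If peptide responses track bacterial recall across mice, variable priming is the likely explanation. Keep any peptide that responds in most immunized mice and not in the shams.

If everything remains borderline, add a boost or expand the cells with peptide for a week before retesting. If you're priming with whole bacteria, even a real epitope may have too few responders to detect. To check a candidate you still care about, immunize with that peptide in adjuvant to expand them, then recall separately with peptide and killed N. lactamica. Responses to both, above adjuvant-only mice, support natural processing, though they don't show that the bacteria prime those cells in vivo. Freeze spare splenocytes from each mouse so that repeating a plate doesn't cost another cohort.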